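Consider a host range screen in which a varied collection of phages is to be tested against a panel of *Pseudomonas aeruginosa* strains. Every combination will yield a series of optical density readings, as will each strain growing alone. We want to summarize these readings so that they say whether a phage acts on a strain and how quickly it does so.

Write I(t) for infected density and U(t) for uninfected density. Dividing their areas allows for how well each strain grows:

Q(T) = ∫₀ᵀ I(t) dt ÷ ∫₀ᵀ U(t) dt.

Lysis can lower Q only if it begins before T. The conventional virulence index fixes T at the start of the control's stationary phase, yet some jumbo phages of this species lyse later. That choice makes slow phages look inactive.

Two questions therefore need two numbers. For sensitivity, infect at about 0.1 phage per cell and ask whether Q(24 hours) is below 0.8. For speed, find the earliest T at which Q is below 0.8. These settings work in practice, although better host range accuracy hasn't been established. Since an integral can conceal a short dip followed by regrowth, view the curves as well.

Nothing in Q measures phage multiplication, and lysate components or induced prophages might lower it too. Use purified stocks and spot dilutions on 0.5% top agar, softened to 0.3% for jumbo phages. Retain phages that score positive over the full day, and reserve "confirmed host" for strains giving single plaques.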